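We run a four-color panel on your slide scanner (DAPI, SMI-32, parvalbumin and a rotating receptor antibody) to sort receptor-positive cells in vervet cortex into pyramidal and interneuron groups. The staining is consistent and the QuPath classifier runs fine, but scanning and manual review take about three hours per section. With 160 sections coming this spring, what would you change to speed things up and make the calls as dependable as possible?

I'd scan less tissue and focus review on the uncertain cells, since your staining and classifier already run well. Take a quick DAPI overview, then scan systematically placed pia-to-white-matter strips at 20x with a focus map. Start with three to five 500 micron strips per area, and check against existing full scans that they give the same proportions. If you need complete maps, batch scan overnight instead.

Run QuPath as a batch script, then review cells with class probabilities below about 0.8, borderline receptor signal or both markers, plus a random 5% of the rest. Tune those cutoffs on a few fully reviewed sections from different animals, then lock them. Keep exposures fixed for each receptor antibody, and include a reference section in every batch.

The main limit on dependability is the markers. SMI-32 labels only some pyramidal cells, and parvalbumin misses many primate interneurons, so report those two subsets and leave double negatives unclassified. Double positives are often interneurons, though some large layer 5 pyramidal cells express parvalbumin. If you need all interneurons, pilot GAD67 or pool parvalbumin with calretinin and calbindin, bearing in mind that calbindin also weakly labels some pyramidal cells.

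SMI-32 also labels a few large multipolar cells, probably interneurons, which can falsely suggest pyramidal expression. If a receptor marks only a few SMI-32 cells, leave them unclassified until you see apical dendrites pointing toward the pia and confirm receptor overlap with neurogranin on spare sections.

Before spring, time scanning and review separately on five sections and tackle the slower step first. Each hour saved per section buys you four working weeks.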